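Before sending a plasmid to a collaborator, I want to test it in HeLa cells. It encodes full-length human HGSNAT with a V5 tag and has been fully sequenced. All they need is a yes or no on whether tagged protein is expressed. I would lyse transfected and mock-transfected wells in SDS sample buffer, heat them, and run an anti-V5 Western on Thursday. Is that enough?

HGSNAT's position on a blot depends on how the sample is prepared. Its glycosylated monomer runs at 62 kDa, below prediction, and heated SDS lysates can show mainly a probable aggregate about a quarter higher. That matters when someone wants to identify glycoforms or measure the monomer. Your collaborator needs only evidence of expression, and either band provides it, so your plan is enough.

1. Harvest both wells at your usual time after transfection.
2. Lyse and heat them identically in reducing SDS buffer.
3. Load similar amounts in neighboring lanes, with a size marker.
4. Transfer and use a total protein stain to confirm that both lanes are loaded.
5. Probe the whole membrane for V5, so that you catch specific signal wherever it runs.
6. Compare the lanes at the same exposure, and caption the specific signal simply as V5-tagged HGSNAT.

A second extraction would add days without changing the answer. If the transfected lane has any clear band that the mock lane lacks, report that the plasmid expresses and send it.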